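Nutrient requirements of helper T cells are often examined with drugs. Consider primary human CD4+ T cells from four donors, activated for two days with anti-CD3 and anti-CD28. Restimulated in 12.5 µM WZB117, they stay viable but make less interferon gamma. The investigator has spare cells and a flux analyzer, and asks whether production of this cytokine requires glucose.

Survival does not establish selectivity. WZB117 slows these cells' respiration from 1 µM, about a hundredth of the concentration that abolishes glycolysis. Titrate across that range, recording oxygen consumption in glucose-free medium with glutamine and then acidification after adding glucose. A dose is interpretable only if glycolysis falls sharply while respiration and viability stay within vehicle variation across donors. Expect that none may qualify, and be ready to test the cytokine by replacing glucose with galactose. Because published experience is inconsistent, confirm the pattern under your own conditions.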